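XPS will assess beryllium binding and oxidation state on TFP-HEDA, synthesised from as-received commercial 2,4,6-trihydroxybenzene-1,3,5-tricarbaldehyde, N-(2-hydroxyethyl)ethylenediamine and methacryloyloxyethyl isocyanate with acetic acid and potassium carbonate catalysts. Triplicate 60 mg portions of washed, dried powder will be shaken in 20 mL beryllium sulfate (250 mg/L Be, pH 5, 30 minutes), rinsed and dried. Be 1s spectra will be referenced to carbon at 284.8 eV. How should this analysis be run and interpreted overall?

I start from the fact that XPS works best on conducting, stable surfaces with strongly emitting elements. Here I have an insulating organic powder and a weak Be 1s line. Charging is manageable with a neutraliser, and the 284.8 eV reference is reasonable if I assign it to the fitted hydrocarbon component. Sensitivity also looks adequate: the solution supplies up to 83 mg/g, and retaining even 10 mg/g would give roughly 1.5 atomic percent, which should be detectable with long scans.

Could the reagents contribute beryllium? They would need to leave hundreds to thousands of parts per million in the washed powder. Neither these organics nor potassium carbonate plausibly carries that much, so I dismiss this.

Chemical specificity is the more relevant limit. Oxygen-bound beryllium in a chelate, hydroxide or residual sulfate gives similar binding energies, with differences comparable to the referencing uncertainty of a few tenths of an electronvolt.

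I would therefore run the analysis as planned on loaded and unexposed powder, using monochromatic Al Kα radiation, charge neutralisation and beryllium dust containment. I would collect surveys and Be 1s, C 1s, N 1s, O 1s and S 2p scans, comparing early and late scans for damage. I expect a new peak near 114 eV, consistent with Be(II), since nothing here could reduce it to the metal, which appears near 111 to 112 eV. That demonstrates retained beryllium in the outer several nanometres. Nitrogen and oxygen shifts would support coordination without proving a particular structure, sulfur would flag retained sulfate, and bulk capacity should come from solution analysis.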